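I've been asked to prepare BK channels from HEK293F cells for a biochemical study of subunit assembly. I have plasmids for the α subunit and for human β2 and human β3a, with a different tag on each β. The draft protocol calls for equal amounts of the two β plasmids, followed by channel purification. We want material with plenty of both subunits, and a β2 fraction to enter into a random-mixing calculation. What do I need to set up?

I can't enter one half just because the plasmids are equal. In channels purified from HEK293F cells transfected that way, tagged human β2 outnumbers human β3a. A calculation that assumes equal supplies could make a shortage of β3a look like an assembly preference.

The worked-out remedy belongs to Xenopus oocytes with human β2 and mouse β3a. There, β3a populates channels well alone, yet β2 has around a sixfold advantage per unit of cRNA when they are together. One injects a 4- to 24-fold excess of β3a and fits the effective β2 fraction, p = sQ2/(sQ2 + Q3), with a single advantage s across the β2 and β3a doses Q2 and Q3.

For my cells, I'll do the following:

1. I'll set up small transfections from one culture and one set of plasmid preparations, holding α and β2 fixed. I'll include the equal mix and try increasing excesses of β3a.

2. I'll purify channels in a way that doesn't select for either β tag, since I need to know what is assembled with α.

3. I'll quantify both subunits in each preparation, calibrating the tag signals so that they can be compared, and calculate p as β2 divided by total β.

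4. I'll work out s = pQ3/[(1 − p)Q2] at each plasmid ratio to see whether one value describes the series.

Is this sure to give me the material I want? I can rely on excess β3a as an offset in oocytes, and I should expect equal plasmids to favour β2 here. Extra β3a plasmid is only worth a try, with step 3 as its check. The bias in HEK293F cells may change with the transfection ratio, so I can't borrow the oocyte factor.

I'll run the small cultures first, scale up the mix with the best measured balance, and use that preparation's measured fraction in the calculation.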